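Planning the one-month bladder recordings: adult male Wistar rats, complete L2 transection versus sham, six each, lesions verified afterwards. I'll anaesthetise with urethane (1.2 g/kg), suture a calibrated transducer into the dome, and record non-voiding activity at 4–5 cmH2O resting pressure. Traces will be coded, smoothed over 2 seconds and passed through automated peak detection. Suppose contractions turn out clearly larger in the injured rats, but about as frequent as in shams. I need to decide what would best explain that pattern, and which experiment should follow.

Non-voiding contractions begin as spontaneous activity in patches of bladder wall. Their frequency mainly reflects how often that activity starts, while their amplitude reflects how much muscle contracts together and how strongly. Stretch affects both, but both groups are recorded at 4–5 cmH2O, so a baseline mismatch of at most 1 cmH2O is no credible explanation for a clear difference.

Larger contractions at the same frequency are best explained by an unchanged rhythm driving a stronger or more coordinated response. After a month of injury, detrusor hypertrophy and increased electrical coupling are the leading candidates, with amplification by a spinal reflex the alternative.

Next I'll record from isolated whole bladders of both groups at the same resting pressure, before and after tetrodotoxin. If the difference persists, it lies in the wall itself, and if it disappears, neural drive is implicated. For a persistent difference, bladder weight, strip force per cross-sectional area, connexin 43 staining and sensitivity to gap junction blockade will help separate more muscle from better coupling.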